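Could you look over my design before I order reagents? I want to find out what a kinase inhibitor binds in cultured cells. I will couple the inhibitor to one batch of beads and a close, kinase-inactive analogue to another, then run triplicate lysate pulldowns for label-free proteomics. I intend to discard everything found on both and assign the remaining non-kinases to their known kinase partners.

Change both filters, because either could hide real targets. In HL60 extracts, BRD2, BRD3 and BRD4 are the most abundant proteins on beads carrying LY294002 or its PI3K-inactive analogue LY303511. Both compounds bind BRD4's first bromodomain, so subtraction would erase a true interaction. Your pair may or may not behave that way.

First, define background with ligand-free beads, and treat the analogue as a second compound to profile.

Second, look for the three BET proteins rising together. Don't assign them to CDK9 just because it is present, or because your inhibitor has no obvious acetyl-lysine mimic. Neither observation rules out direct binding.

Third, if they appear, add vehicle, saturating I-BET151 or MgATP to separate portions of one lysate before capture, keeping a ligand-free control. Blot for BRD4, BRD3 and the candidate kinase. You have support for direct binding if I-BET151 strips the above-background BET signal but leaves the kinase, while MgATP does the reverse.

Until then, allow that capture could be indirect, and carry all three forward as putative direct binders.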